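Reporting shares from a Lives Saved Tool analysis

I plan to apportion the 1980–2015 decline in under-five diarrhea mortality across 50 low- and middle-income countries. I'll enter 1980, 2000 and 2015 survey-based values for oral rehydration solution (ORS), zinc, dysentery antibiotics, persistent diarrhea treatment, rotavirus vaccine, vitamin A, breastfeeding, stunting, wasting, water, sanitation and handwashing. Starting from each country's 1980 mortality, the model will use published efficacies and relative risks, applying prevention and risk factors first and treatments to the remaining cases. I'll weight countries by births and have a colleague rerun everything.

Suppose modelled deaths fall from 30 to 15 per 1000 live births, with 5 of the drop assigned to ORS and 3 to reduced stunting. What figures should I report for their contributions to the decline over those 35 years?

Dividing by the modelled drop of 15 gives 33% for ORS and 20% for stunting, but those are shares of the decline the model generates. The model is anchored to real mortality only in 1980. After that, deaths fall only through the inputs you enter, and nothing makes it arrive at the actual 2015 rate. Better access to intravenous rehydration, less measles-associated diarrhea, safer food, and effects of maternal education outside your listed pathways are all missing. A colleague's rerun would reproduce that gap.

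The gap would need to be small for the two denominators to be interchangeable, and it is probably large. Your model halves mortality, whereas diarrhea deaths per birth in such countries fell by roughly 80% over this period. That would take 30 down to about 6, a drop of 24, leaving 9 unexplained. Some of that could also reflect underestimated effects of your included factors, or errors in the 1980 baseline.

The calculation order matters too. Applying prevention first gives it the credit for deaths that either prevention or treatment could have averted, which favors stunting over ORS. That is a reasonable convention to disclose, and it doesn't affect the modelled total.

I would report 5 and 3 deaths averted per 1000 live births, labelled as 33% and 20% of the modelled reduction. For contributions to the actual decline, obtain independent 2015 diarrhea mortality estimates, consistent with your 1980 baseline and weighted the same way, and divide 5 and 3 by 30 minus that rate. If it is about 6, ORS accounts for roughly 21% and stunting for 12.5%, with the whole model explaining a little over 60% and nearly 40% reported as unexplained. Those figures are illustrative until you have the independent endpoint, but expect the historical shares to be well below 33% and 20%.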